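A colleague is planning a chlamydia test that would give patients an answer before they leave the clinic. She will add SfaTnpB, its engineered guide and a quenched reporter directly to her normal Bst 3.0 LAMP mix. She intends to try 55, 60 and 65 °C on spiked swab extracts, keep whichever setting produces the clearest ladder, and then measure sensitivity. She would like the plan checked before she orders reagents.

All three settings will give her product without fluorescence. SfaTnpB is inhibited by the combination of primers and polymerase, and the leading explanation for much of the failure at her upper two settings is that heat impairs it further. Choosing by ladder also risks discarding cooler tubes that glow strongly without one. She should dilute the mix, cutting the primers' share by about two-thirds to 1.2 μl in 35 μl, and let reporter output and detection limit guide her. The plan should go ahead at 46–48 °C, where this pair performs best.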